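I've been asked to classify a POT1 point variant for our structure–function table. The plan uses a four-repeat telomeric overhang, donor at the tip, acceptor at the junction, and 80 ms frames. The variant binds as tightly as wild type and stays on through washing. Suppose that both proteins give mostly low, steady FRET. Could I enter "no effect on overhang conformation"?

Weak binding would be the first worry with a variant, but this one holds on normally.

What bothers me is inferring that two things are alike from a single view of each. If they differ along a path to which that view is insensitive, their readings will match anyway. My view is from the junction, and a POT1-bound tip can make its nearest approach farther into the duplex. The variant might strengthen or lose that movement with little change in my signal. I'd be biased toward "no effect", and we might drop an informative residue.

Steady low FRET at the junction wouldn't establish that either complex is extended. An acceptor only a few bases along can pick up much bigger swings. I'll keep the tip donor and add constructs with acceptors about four and eight base pairs in, then run both proteins on all three, with bare and bound baselines. I'll score several hundred traces per combination and compare dynamic fractions and excursion heights before filling in the table.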